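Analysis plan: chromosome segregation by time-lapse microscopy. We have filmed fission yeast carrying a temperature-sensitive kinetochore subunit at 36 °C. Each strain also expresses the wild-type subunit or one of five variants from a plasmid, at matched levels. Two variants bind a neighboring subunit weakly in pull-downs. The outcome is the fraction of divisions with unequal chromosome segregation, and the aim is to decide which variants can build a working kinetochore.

Conclusions will rest on repeat imaging at 36 °C with the chromosomal copy repressed and its product confirmed absent by a blot that distinguishes it. Heat-inactivated subunit may linger and outcompete weak binders for the neighbor. The existing films could therefore exaggerate their defects at this very temperature, matched expression notwithstanding.

Errors that survive depletion will be attributed to the variant. Improvement limited to weak binders will suggest competition. Should the subunit self-associate, resident copies could also mask faults, so apparently normal variants will be refilmed. Because published experience is inconsistent, we will compare both backgrounds for every variant.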